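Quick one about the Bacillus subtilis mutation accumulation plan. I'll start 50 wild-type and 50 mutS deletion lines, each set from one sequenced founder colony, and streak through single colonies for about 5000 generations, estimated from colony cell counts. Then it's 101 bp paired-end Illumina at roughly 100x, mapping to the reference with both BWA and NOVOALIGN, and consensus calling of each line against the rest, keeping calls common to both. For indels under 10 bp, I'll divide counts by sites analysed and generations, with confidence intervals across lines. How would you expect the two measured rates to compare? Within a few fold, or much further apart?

Single-colony bottlenecks let mutations fix almost regardless of their fitness effects, unless they are severely harmful, so your counts should track the underlying mutation rate. Small indels arise mostly when the polymerase slips in homopolymers and other short repeats. Proofreading handles these loops poorly as runs get longer, which leaves mismatch repair to remove the great majority. MutS is the protein that recognises them, so deleting it lets most of those errors through.

For scale, a rough wild-type bacterial rate is a few times 10⁻¹¹ to 10⁻¹⁰ indels per site per generation. With about 4 million sites and 5000 generations, that gives something like 0.5 to 2 per line, or 25 to 100 across the set. That is enough to estimate the baseline to within roughly 20 to 40%.

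The thing I'd wonder about is whether the calling could squeeze the two rates together. Aligners can place the same homopolymer indel differently, and requiring agreement could cost the mutS lines proportionally more, since more of their indels lie in runs. But to shrink a roughly hundredfold difference to a few fold, you would have to lose over 95% of the mutant's indels while keeping the wild type's. B. subtilis homopolymers are nearly all under about 10 bases, so 101 bp reads span them with plenty of unique flanking sequence. At 100x, a fixed indel will appear in nearly every spanning read and stand well clear of sequencing error. Losses on that scale aren't plausible.

So I'd expect the measured rates to be much further apart than a few fold, with the mutS lines higher by roughly two orders of magnitude. You should see tens to hundreds of indels per mutant line, mostly single-base gains or losses in A/T runs, against zero to a few per wild-type line, and the confidence intervals should be widely separated.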